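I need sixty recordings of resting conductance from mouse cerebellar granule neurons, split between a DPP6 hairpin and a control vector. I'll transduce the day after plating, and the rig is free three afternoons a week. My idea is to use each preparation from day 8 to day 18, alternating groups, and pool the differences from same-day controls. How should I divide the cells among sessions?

**Best answer:** Pooling assumes that the effect has reached the same size in every session. If it emerges slowly, the earliest measurements register "not yet" as "hardly at all". Some Toxoplasma mutants survive a drug but grow too slowly to make visible holes in a cell layer by the usual week, so their survival is underestimated until about day twelve.

Your first sessions are the equivalent of that premature count. They would drag the average down and add scatter, making the hairpin seem weak and unreliable.

Put all sixty cells in days 14–18, counted from plating. At days 8–10 these neurons are still changing, and DPP6 knockdown has a much larger effect after they stabilise at about two weeks, probably because they have matured. Subtracting same-day controls removes baseline drift but leaves the early shortfall. Check that controls fire repetitively and that their resting potential and input resistance have levelled off. Keep alternating groups, and fill your rig time by staggering extra preparations.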